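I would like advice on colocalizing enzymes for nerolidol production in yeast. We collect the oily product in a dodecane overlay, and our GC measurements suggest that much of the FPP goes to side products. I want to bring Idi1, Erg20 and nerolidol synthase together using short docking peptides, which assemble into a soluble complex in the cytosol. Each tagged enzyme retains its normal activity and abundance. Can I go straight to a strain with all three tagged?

The usual first move is to assemble all three and compare that strain with the untagged parent, and that is right for your design.

I would advise differently if you were attaching them to lipid droplets. There, proteins appear to compete for a limited surface, so several fusions can yield less than one, and it pays to screen single anchors first. Labs have had mixed results on that penalty, so any future droplet design should be checked against its best single fusion. Your complex forms in the cytosol and takes up no droplet surface. You have also already shown that the tags leave each enzyme working.

Build the triple strain with the same promoters and copy numbers as the parent. Grow several independent transformants of each under the same overlay, and measure nerolidol, side products and cell density. Confirm assembly by co-immunoprecipitation or a native gel. If nerolidol rises and growth holds up, carry the strain forward and tune the enzyme ratios.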